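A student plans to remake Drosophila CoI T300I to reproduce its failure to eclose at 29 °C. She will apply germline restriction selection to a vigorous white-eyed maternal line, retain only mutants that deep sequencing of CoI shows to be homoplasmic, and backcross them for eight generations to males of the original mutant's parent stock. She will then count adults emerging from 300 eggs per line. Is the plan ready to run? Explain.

Leftover wild-type genomes might be expected to mask the defect, but her requirement for homoplasmy deals with that.

The weakness is that she verifies a single gene while replacing everything physically linked to it. A phenotype credited to one change may really need two, the second being innocuous alone and present in the original by chance. Crossing restores it only if the parent used can transmit it.

Her males will restore the nuclear background, but the mtDNA will remain that of the white-eyed mothers. Standard white-eyed flies, like most surveyed lines, carry proline at CoIII residue 109, and their vigour says nothing about their suitability. She will probably see control-like eclosion and wrongly decide that the published result is irreproducible.

The plan is therefore not ready. T300I is temperature-lethal with CoIII leucine 109 and is rescued by proline, so the maternal donor must match the original haplotype. She already has the parent stock and should start from its females, after checking their mitochondrial coding sequence and confirming homoplasmic leucine in her own culture. Transgenes should enter through males. She should verify both sites in recovered lines, keep the donor as a control on the same nuclear background, and pilot eclosion at 29 °C before the full count.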